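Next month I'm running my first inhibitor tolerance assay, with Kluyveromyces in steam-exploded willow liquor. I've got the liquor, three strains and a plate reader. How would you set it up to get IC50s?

I'd run a twofold dilution series first, then eight to ten concentrations around each strain's rough IC50, expressed as percent liquor.

- Adjust the liquor to pH 5.5, centrifuge and filter sterilize, since autoclaving changes the inhibitors. Freeze aliquots.
- Keep nutrients, sugar and buffer (50 mM MES) constant, because acetic acid toxicity depends strongly on pH.
- Inoculate 200 µL wells to OD600 0.05 from exponential precultures, in triplicate, with liquor-free controls and uninoculated blanks at every concentration.
- Fill the outer wells with water and read every 15 minutes for 48 hours at 30 °C with shaking.

Fit a four-parameter logistic to relative maximum growth rate, and repeat on three separate days. Record lag too, as furans often mainly delay growth. If the liquor is too dark, read washed cells at a fixed time before the controls plateau.

Cells might lighten the liquor, masking weak growth. That's uncertain for Kluyveromyces, so compare each strain's final supernatants with the blanks in the first run. If they differ, sample over time and subtract each culture's own supernatant OD instead.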